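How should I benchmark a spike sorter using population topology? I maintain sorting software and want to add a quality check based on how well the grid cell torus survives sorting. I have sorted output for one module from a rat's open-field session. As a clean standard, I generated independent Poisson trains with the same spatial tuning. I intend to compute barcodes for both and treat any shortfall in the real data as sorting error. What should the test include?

Run both datasets under two selections of movement time points, the most active and an equally large random set, before blaming the sorter for anything. Around 15,000 vectors per subset is reasonable, with identical downstream settings.

Real grid cells largely lose their torus when sampled randomly, which is just where plain Poisson trains look best. You could therefore fail an excellent sorter. Switching entirely to high activity could flatter it, because that reveals the recorded torus while degrading your standard, probably by concentrating chance spikes.

Add a second synthetic dataset as a control. Give all its cells a common rate multiplier, made from a rectified sum of cosines with mean one, at the frequencies dominating your spike spectra. Check that it prefers the same selection as the real data.

Repeat for about 20 seeds and display all six combinations. If the ranking reverses, say so, and don't label the gap sorting error. Support for this effect comes from limited data and a single pipeline, so use those repeats to establish its size in yours.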